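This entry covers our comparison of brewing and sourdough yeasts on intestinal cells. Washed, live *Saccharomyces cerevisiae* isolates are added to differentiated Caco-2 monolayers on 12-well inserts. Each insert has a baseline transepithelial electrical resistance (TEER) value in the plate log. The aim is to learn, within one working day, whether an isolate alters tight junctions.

The usual approach is to keep reading TEER, but live yeast elevate it nonspecifically for about six hours, possibly by collecting on the monolayer. Junctions can open beneath a rising reading.

1. Use baseline TEER only to accept inserts, since it predates the yeast.
2. Prepare medium controls, a known harmless yeast, and low and high doses, so that shared, dose-dependent effects are recognizable.
3. Add 1 mg/mL Lucifer Yellow apically with the inoculum. Its passage between cells is the deciding result.
4. Record basal fluorescence, F, initially and hourly for at least seven hours, exciting at 425 nm and detecting at 540 nm. Shorter runs can miss a leak.
5. Compute 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), because sound monolayers also pass dye. Scores dependably above 100 show leakage, while lower-than-control scores support tightening.
6. Measure cell death, because dead cells also let dye through.
7. Blot membrane-enriched ZO-1 and occludin at two, four and six hours. Agreement between these and flux overrules TEER.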